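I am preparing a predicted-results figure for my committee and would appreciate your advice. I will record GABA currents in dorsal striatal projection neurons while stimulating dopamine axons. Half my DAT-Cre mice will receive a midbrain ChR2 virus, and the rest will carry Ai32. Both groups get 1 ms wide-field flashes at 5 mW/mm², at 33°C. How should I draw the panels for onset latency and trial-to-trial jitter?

Draw latency higher for Ai32, and draw jitter equally low in both groups, with overlapping points. Presumably, lower expression makes axons reach threshold later, yet your bright flash should trigger them dependably. Raising both bars would confuse lateness with variability: adding a fixed time to every onset changes the mean and preserves the standard deviation. Set the latency gap from pilot cells. Then take each cell's mean and standard deviation across individual sweeps and test them separately. Evidence on jitter is modest, so use confidence intervals to see what small differences remain possible.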